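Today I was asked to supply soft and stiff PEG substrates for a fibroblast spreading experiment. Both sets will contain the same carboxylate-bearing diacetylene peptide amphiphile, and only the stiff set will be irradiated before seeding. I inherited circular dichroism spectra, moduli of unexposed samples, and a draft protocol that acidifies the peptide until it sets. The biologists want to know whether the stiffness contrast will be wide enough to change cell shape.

I should choose the casting pH by polymer formation, beginning with the neutral liquid, before promising any contrast. The contrast depends on how much the fibers react. Acid setting could raise the starting modulus while reducing that reaction, apparently through unfavorable packing. We might then wrongly conclude that the cells ignore stiffness. Nothing I inherited measures polymer.

I'll expose 5 mM solutions, without added salt, at pH 5, 7 and 9 for 30 seconds to an hour, integrate their absorbance across 400 to 700 nm, and narrow in on the maximum. There is too little evidence to assume that every peptide peaks at 7.

With all ingredients at the winning pH, I'll cast 50 mM amphiphile in 10% multiarm PEG, adding a cationic cross-linker last. Once set, the stiff group gets light under mineral oil until its modulus levels off. I'll compare both groups and a nonpolymerizing control at 1 Hz and 0.1% strain.

Saline can remove much of the stiffness, so the contrast I quote must come from gels soaked for a day in culture medium.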